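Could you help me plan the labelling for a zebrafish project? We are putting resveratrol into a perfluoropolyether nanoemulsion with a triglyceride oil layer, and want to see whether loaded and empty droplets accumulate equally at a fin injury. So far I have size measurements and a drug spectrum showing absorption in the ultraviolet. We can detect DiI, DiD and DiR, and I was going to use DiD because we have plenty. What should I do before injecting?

Start by finding out whether loading changes the brightness of your droplets. Ultraviolet absorption tells you that resveratrol should not intercept the dye's light or accept its energy, but both molecules will be concentrated in a small volume of oil. Curcumin shows why this matters: it dims spectrally distant DiD in shared droplets, yet essentially spares the near-identical DiR. With curcumin I would expect a weaker DiD signal and reach for DiR. That pattern has limited support and no established mechanism, and it may not carry over to your drug or carrier.

1. Make a resveratrol emulsion and an empty partner for every dye you are considering. Keep the dye amount, oil, cosolvent and processing the same, and repeat the preparations independently. This pairing is the most important part of the work.

2. Mix each until fully resuspended. Plate triplicates of the stock and of twofold water dilutions down to 1:16. Hold the gain constant within each dye, reading DiI at 549/565 nm, DiD at 644/665 nm and DiR at 750/780 nm.

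3. Work out R = (loaded − blank)/(empty − blank) for every dilution. Do this even if the curves look perfectly straight, because intact droplets carry any interference with them as you dilute.

4. Pick a dye for which R differs from 1 by no more than your batch variation. If none qualifies, build separate standard curves. Otherwise, you could read dimmer droplets as fewer droplets at the wound.

5. Run a separate heat stress of 72 hours at 37 °C. Read warmed and refrigerated portions on one day, and take 100 × (1 − warmed/refrigerated) as the percent lost.

6. Sample the top of each stored vial before and after resuspension, comparing droplet size and fluorine NMR signal to detect settling.

Redo the pairing whenever you alter the recipe, and remember that agreement on a plate does not guarantee agreement inside fish cells.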